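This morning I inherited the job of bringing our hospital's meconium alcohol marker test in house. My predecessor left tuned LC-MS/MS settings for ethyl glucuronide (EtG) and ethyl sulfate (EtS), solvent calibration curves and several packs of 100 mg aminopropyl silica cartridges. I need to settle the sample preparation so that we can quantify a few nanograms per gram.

The natural first move is to consult the pKa values and elute everything with ammonia in methanol. My standards would look excellent, but patient extracts would carry large interferences. Going straight to 5% formic acid in methanol would also give me dirty EtG.

The solvent carrying the ammonia matters most. Once I have conditioned, loaded in 2:1 acetonitrile/methanol, washed with methanol and dried, I will apply ammonium hydroxide (25% stock) in acetonitrile at 5:95. That takes off EtS and leaves EtG with the contaminants on the bed.

From there I can separate by acid concentration. Methanol with 1% formic acid clears contaminants without stripping EtG, although I cannot assume so if I move it ahead of the ammonia. A methanol rinse and 3 minutes of drying follow, and then methanol with 3% formic acid delivers EtG. Every wash and elution is 1 mL, and the two eluates get evaporated separately.

Support for the cleaner extracts is only qualitative, so I will inspect each fraction from spiked meconium myself and calibrate in matrix.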